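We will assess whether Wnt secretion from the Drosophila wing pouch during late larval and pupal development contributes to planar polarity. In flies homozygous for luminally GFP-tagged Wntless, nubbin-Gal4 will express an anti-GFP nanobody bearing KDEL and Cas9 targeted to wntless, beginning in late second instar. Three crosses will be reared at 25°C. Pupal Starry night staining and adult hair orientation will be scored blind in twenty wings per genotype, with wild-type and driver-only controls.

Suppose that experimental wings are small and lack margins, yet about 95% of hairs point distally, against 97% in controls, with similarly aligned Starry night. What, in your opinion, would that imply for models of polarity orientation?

A nearly normal polarity pattern is informative only if secretion was substantially blocked. Cas9 alone can leave unedited cells or functional alleles, but the KDEL nanobody provides a second barrier: it can reach the luminal GFP tag and retain remaining Wntless in the endoplasmic reticulum. Both copies are tagged, and the small, marginless wings show that Wingless output failed at the proposed source of the orienting cue. Trace secretion remains possible, but it would have to orient almost the whole blade while failing to support margin formation and normal growth. That is a strained explanation. Redundancy among Wnts offers little escape, because the relevant ligands share their dependence on Wntless.

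Timing and territory set a more meaningful limit. The manipulation spares secretion before late second instar and outside the nubbin domain, including some hinge sources. An earlier bias could be maintained by the core polarity proteins. This restricts the claim, but does not undermine the question about later secretion from the pouch.

The result would therefore imply that late larval and pupal Wnt secretion from the pouch is largely dispensable for orienting planar polarity. A two-point difference in distal hairs leaves room for a minor contribution, while aligned Starry night shows that the core system itself remains oriented. This argues against models requiring a continuing instructive Wingless or Wnt4 gradient from the margin. It is compatible with orientation by tissue mechanics, Fat–Dachsous signalling or earlier established polarity, without distinguishing among them.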